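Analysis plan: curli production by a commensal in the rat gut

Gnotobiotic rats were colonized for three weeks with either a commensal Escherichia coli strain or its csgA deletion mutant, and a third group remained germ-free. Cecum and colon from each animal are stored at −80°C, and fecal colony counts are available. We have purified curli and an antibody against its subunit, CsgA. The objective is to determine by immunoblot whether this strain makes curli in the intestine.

Samples will receive three complete rounds of formic acid treatment and drying. The single treatment used for cultures can leave tissue curli polymerized in the gel well, so a positive rat could show no monomer. We will allow a little over three days for preparation.

1. We will grind cecum and colon separately under liquid nitrogen, then boil 50 mg of each powder in 500 µL of SDS sample buffer for 10 minutes.
2. After centrifugation at 25,000 × g for 5 minutes, pellets will be washed twice with 500 µL of water.
3. Each pellet will be dispersed in 500 µL of 90% formic acid in a fume hood. The entire suspension will be frozen at −80°C for 1 hour and lyophilized for 24 hours in acid-compatible equipment.
4. Step 3 will be performed twice more with fresh acid.
5. Residues will be resuspended in 50 µL of 1× SDS sample buffer and spun at 25,000 × g for 2 minutes.
6. We will immediately load 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel beside acid-treated purified curli. The whole gel, including wells, will be transferred and probed for CsgA.

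Monomer at about 15–17 kDa and dimer at twice that will count as evidence of curli if absent from identically processed mutant and germ-free tissue. Samples with specific signal only in the well will receive further rounds before scoring. Blank lanes will be reported as "not detected" alongside colony counts, because sparse colonization may escape detection.

Support for this procedure is qualitative and limited to Salmonella in mice. We will therefore first compare zero, one and three rounds on equal aliquots of rat tissue, looking for signal to move from well to bands. The purified standard cannot replace this check, since it may dissociate more easily.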